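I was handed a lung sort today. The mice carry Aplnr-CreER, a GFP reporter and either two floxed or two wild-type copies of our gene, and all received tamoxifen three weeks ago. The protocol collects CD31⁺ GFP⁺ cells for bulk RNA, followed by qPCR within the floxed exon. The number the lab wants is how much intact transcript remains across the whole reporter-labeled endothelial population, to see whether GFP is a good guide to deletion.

Do I need more antibodies for this? Aplnr-CreER marks mainly general capillary cells, along with some arterial and venous endothelium. That causes trouble when a bulk measurement is attributed specifically to capillaries, because the other cells contribute RNA and a shift in their numbers can pass for regulation. For such a claim I would consider validating extra gates.

Here, though, the requested number covers all labeled endothelium. A green venule cell belongs in my tube as much as a green capillary cell does, since we are asking whether green cells have lost the transcript. The population I collect is already the population in question. Narrowing it with CD157 or Kit would throw away cells I am supposed to measure.

I will follow the protocol as written and take live singlets that are CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺. Then I will normalize the floxed-exon signal to stable reference genes and express each mouse relative to the wild-type controls. The result goes into the notebook as transcript remaining in Aplnr-lineage lung endothelium.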